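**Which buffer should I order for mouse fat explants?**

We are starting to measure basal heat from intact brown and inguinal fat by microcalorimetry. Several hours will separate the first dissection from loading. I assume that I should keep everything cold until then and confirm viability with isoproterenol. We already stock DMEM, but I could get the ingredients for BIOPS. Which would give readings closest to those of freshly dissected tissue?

**Best answer**

Use the DMEM, and use it at 37 °C. It should be the high-glucose kind, with stabilized glutamine, HEPES and 1% bovine serum albumin. Prewarm it, immerse each piece as soon as it is cut, and limit the wait to six hours. Both depots tolerate that without a detectable fall in basal heat, so you have no need to cool them.

Neither solution makes ice safe for this measurement. Cold DMEM lowers the baseline in both depots. With brown fat in cold BIOPS, expect to lose about half, even after transfer to warm medium and equilibration. The reason is unsettled, although resting heat probably requires signaling and fuel supply as well as sound mitochondria.

Your viability test would hide the loss. Chilled brown fat reaches nearly normal output with isoproterenol, so its fold response actually looks better.

Instead, run your earliest explants beside comparable ones harvested just before loading. Subtract blanks, normalize to mass, and divide held by fresh basal heat within each depot. Examine the confidence interval too, because the evidence is too thin to exclude modest rundown.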